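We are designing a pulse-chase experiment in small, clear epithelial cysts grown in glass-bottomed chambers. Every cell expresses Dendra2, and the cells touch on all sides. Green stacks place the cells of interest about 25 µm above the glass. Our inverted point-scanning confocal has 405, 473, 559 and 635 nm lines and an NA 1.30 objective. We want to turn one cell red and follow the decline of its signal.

Start from how red protein forms. Violet light converts Dendra2 in one step, so the rate follows intensity. Nearly the same power crosses every plane of the illumination cone, so 405 nm scanning also marks overlying and underlying cells, even at low power.

Now split the reaction in two. In primed conversion, blue light makes an intermediate lasting milliseconds, and red light converts it. Without saturation, the rate should follow roughly blue intensity × red intensity. This product falls steeply away from a tight shared focus, which probably explains the confinement. No beam-separating optics are needed.

The settings follow from this:

1. Use NA 1.30 and stay within 50 µm of the glass.
2. Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm simultaneously, measured at the sample. More blue causes bleaching.
3. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel, for several seconds to a minute.

Expect a zone roughly 4–8 µm thick. That estimate comes from gels, so inspect your cysts in side view with 559 nm excitation.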